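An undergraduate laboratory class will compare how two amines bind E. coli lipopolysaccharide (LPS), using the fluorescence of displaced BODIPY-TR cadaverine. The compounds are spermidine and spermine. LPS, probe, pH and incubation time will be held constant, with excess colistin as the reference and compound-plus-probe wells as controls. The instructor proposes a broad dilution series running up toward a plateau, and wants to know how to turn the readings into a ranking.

Begin with the two states of the probe, which is dim on LPS and bright when free. If a fraction x of the initially bound probe is released, the fluorescence is F = F0 + kx, where F0 is the reading for LPS plus probe and k is a constant. Excess colistin gives Fref. The quantity 100 × (F − F0)/(Fref − F0) therefore cancels k and measures displacement relative to colistin.

This reasoning can fail for surfactant-like compounds such as long-tailed monoamines. They probably form mixed micelles with LPS that quench released probe, adding a third state, so their signal can drop from about twice the minimum inhibitory concentration.

Spermidine and spermine, however, are small, water-soluble polyamines without a hydrophobic tail. They do not form such micelles, so the two-state description applies and there is no reason to cap the doses on that account.

Run the broad series as proposed, check the ordinary controls, and fit response against the logarithm of molar concentration. The amine that reaches half-maximal displacement at the lower concentration has the higher apparent affinity.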